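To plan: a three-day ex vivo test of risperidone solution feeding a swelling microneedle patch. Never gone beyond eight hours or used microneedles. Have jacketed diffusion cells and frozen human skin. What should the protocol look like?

I'd use dermatomed skin at 32 °C, a preserved receptor and a covered donor, with the patch held down throughout. Run a 72-hour pilot on three cells first, because patch lifting, leaks and skin deterioration may only appear after day one.

1. Measure risperidone solubility and three-day stability in both fluids. It is a poorly soluble weak base, so start with 1 to 5 mg/mL in a tartrate or citrate donor at pH 4 to 5. Confirm that a patch swells in this without precipitating the drug.
2. Use degassed PBS at pH 7.4 with 0.02% sodium azide as the receptor. Add a few percent hydroxypropyl beta-cyclodextrin if needed to stay below 10% of saturation.
3. Thaw the skin once, cut it to about 400 µm, and screen it by electrical resistance or TEWL. Full-thickness skin is sturdier and suits long needles, but slows delivery.
4. Blot the skin, lay it on dental wax and press the patch in at about 30 N for 30 seconds. Confirm insertion on a spare piece with methylene blue.
5. Mount it with a spacer ring around the patch for swelling room, lay a rigid, open steel grid over both, and clamp the donor chamber on top. Under liquid, a loose weight can let the needles lift out. Try a 0.5 mm spacer and adjust it in the pilot, as three days in an aqueous donor may need more room. Gently add 0.5 to 1 mL of donor, enough to outlast swelling. Seal the openings and exclude light.
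6. Sample at 0.25, 1, 2, 4, 6, 8, 24, 32, 48, 56 and 72 hours for HPLC. Replace with warm receptor, correct for withdrawals and check for bubbles.
7. Finally, confirm that the needles are swollen and still embedded, recheck control skin integrity and assay the donor, patch, washings and skin, aiming for 90 to 110% recovery.

For the main study, compare patches with solution on intact skin, using six cells each across at least three skin donors, plus a drug-free blank. A sudden late rise in the controls suggests barrier failure.

If liquid keeps lifting the patch, hold the dose in a soaked pad on top or switch to a freeze-dried wafer.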